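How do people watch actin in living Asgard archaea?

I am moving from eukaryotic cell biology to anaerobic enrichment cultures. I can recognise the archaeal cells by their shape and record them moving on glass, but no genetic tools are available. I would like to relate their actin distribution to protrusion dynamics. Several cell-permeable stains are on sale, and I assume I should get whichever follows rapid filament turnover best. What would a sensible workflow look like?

Choose by demonstrated labelling in these archaea, because even closely related stains behave differently from what eukaryotic experience suggests. Original FastAct, sold as SPY650-FastAct, marks Lokiarchaeum cell bodies and dynamic protrusions. FastAct_X and SiR-actin leave them nearly invisible. Affinity for the divergent actin may explain this, although uptake has not been ruled out.

Begin with a late exponential or stationary culture exceeding a million target cells per millilitre and 20% abundance. Dilute the probe a thousandfold into it, seal it anaerobically on uncoated glass, and wait three hours or more. Take a frame every 10–30 seconds with 640 nm excitation, at around 22 °C under anoxic gas. Neighbouring bacteria should not glow.

Treat those movies as evidence of actin's location, and expect protrusions in them to grow at around half their natural pace. For dynamics, record a matching unstained sample by phase contrast and read length change per minute from body-aligned kymographs.

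The probe ranking comes from a single species. In another lineage, compare dyes and keep the lowest dose that shows moving protrusions.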